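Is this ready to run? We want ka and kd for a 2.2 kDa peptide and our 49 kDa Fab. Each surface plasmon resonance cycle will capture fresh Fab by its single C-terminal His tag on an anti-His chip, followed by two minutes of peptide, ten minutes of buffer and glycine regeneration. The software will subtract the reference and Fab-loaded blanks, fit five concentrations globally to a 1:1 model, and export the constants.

What catches my eye is that nobody checks whether the captured layer stays put. Things that are gently attached can come free under treatment, and the readout then follows something other than what you intended. People timing the rupture of bacterial membrane bulges face this when perfusion detaches some. Those stop growing and linger, probably explaining part of an apparent gain in survival.

They can run flow alone as a control. Your blanks do that job too, but antigen binding itself appears to detach extra Fab, and only sample cycles contain antigen. With your masses, a 1% loss wipes out over a fifth of the maximum response. You could export a distorted ka and an inflated kd, and undervalue a good Fab.

Keep the injections, but inspect the curves before fitting. If downturns or negative tails grow with concentration, and reference binding is excluded, switch off the global fit. Truncate association before the downturn, fit each segment for kobs, and take ka from kobs = ka × C + intercept. Fit dissociation on its own, timed from the end of injection, with a free offset. This workaround hasn't been independently verified, so check that the intercept is compatible with kd, and report what you trimmed.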